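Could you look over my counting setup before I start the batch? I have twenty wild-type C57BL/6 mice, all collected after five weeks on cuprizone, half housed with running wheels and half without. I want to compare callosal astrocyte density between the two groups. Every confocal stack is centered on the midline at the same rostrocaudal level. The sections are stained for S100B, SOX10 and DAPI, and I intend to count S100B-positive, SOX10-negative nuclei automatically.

Your setup is suitable, so go ahead. S100B gives trouble where a sizable share of astrocytes do not express it, as in the lateral corpus callosum, where a count can fall short by roughly a third. Your stacks all come from the midline of demyelinating wild-type mice. There, S100B labels nearly all GFAP-positive cells, and you can take advantage of its easily segmented signal.

Segment the DAPI nuclei in three dimensions, score S100B within each, and remove the SOX10-positive cells as you intended, because some oligodendroglia also carry S100B. Have someone who does not know the housing assignments count a few stacks from each group by hand to confirm that the software scores them correctly. Then lock the settings and run the batch.

Divide each animal's count by its sampled volume, and compare the groups with the mouse as the experimental unit. Call the outcome the density of S100B-positive astrocytes at the callosal midline. As with any marker, confirm a difference independently before describing it as a change in total number.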